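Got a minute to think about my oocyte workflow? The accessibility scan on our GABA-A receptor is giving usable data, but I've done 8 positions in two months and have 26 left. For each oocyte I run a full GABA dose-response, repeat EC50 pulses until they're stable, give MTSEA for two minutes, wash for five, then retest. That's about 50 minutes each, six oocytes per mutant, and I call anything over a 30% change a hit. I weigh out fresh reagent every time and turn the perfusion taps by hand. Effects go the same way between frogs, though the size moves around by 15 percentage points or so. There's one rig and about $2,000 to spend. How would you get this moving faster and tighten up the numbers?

I'd stop running a full dose-response on every oocyte. Measure the EC50 on three or four per mutant, then give the rest one saturating pulse, EC50 pulses until two agree within 5 to 10%, MTSEA, and the retest. Shorten the wash to two or three minutes if a known hit gives the same answer. That should bring most runs down to about 25 minutes.

Screen three oocytes per position, going to six across two frogs for hits and anything borderline, say a 15 to 45% change. Inject four to six mutants at a time so the rig never waits for expression.

Your scatter is fairly ordinary, but it matters near a 30% cutoff. Run the background construct and a known hit with each batch, and call hits against that background with a Dunnett test. Check that each test pulse is 40 to 60% of maximum, since position on the curve changes the apparent effect. Make one MTSEA stock in water daily, keep it on ice, and dilute immediately before use. On a few hits, apply it twice: further change means the reaction was incomplete and you need more reagent.

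Spend the money on computer-controlled pinch valves, secondhand or home-built to fit the budget, triggered from your acquisition software. They make timing reproducible and free you to prepare the next oocyte. If washout is the slow step, buy a small-volume chamber first.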